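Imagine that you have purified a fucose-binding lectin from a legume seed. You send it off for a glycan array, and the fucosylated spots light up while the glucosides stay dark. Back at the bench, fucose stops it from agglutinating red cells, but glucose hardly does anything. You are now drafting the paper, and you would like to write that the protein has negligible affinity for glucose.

Hold that sentence, because both experiments could miss the same thing. Picture a second pocket that swallows glucose's anomeric hydroxyl. The array's linker keeps glucose out, and filling that pocket releases no red cells. Glucose might bind as tightly as fucose does. So titrate each free sugar into the lectin in a calorimeter, subtract the dilution heats and compare dissociation constants. If a trace is flat, try another temperature. Until then, you may say only that immobilised glucosides did not bind, glucose competed poorly, and its affinity in solution is undetermined.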